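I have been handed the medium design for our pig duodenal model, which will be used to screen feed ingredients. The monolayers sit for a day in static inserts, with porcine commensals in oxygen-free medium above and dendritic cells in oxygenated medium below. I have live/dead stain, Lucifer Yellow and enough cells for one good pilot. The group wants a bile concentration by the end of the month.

My usual move would be to find a harmless bile dose, find a harmless inoculum, and combine them. That assumes their harms add up. With a hypoxic apical surface, either can ruin a monolayer that tolerates the pair, so I could end up with too little bile to restrain the bacteria.

I will put the full inoculum, dendritic cells and oxygen gradient into this pilot. I will try 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, alongside matching sterile wells. The deciding comparison is between wells given both bile and bacteria and hypoxic wells given neither. Cell death and dye leakage must agree within margins drawn from replicate scatter. Damage from either component alone will not veto anything.

Of the passing doses, I want the one nearest the fasting level. That is about 4 mM in humans, and I need to look it up for pigs. Support for this protection is slim, and pig commensals may deconjugate bile strongly, so I will repeat the comparison for each animal and community.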